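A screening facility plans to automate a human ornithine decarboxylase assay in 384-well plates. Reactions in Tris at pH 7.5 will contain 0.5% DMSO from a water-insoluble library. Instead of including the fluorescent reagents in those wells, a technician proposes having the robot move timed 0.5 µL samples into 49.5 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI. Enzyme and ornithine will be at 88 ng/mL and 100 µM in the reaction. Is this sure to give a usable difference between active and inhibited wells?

Adopt the transfer, because it brings DMSO down to a level that this reporter tolerates.

**1. What would go wrong without it?**

At 0.5%, DMSO dims the cucurbit[6]uril and DSMI complex and erases most of the gap between wells with and without product. Smaller wells do not change this, and matched vehicle controls correct only an offset. DMSO probably competes for the host's cavity, though it might dim the dye while it is still bound.

**2. Will the proposal restore a usable window despite that uncertainty?**

Yes. Dilution works under either explanation. Moving 0.5 µL into a total of 50 µL gives 0.5% ÷ 100 = 0.005% DMSO, which restores a window suitable for screening with this enzyme, reporter and buffer. The price is an extra step, more enzyme and substrate, and the loss of continuous reading.

**3. How should the facility proceed?**

Preincubate compounds with enzyme for 15 minutes at 37 °C, start with ornithine, and transfer the timed samples. Read after more than 10 minutes in darkness. Run a control plate to check the robot's precision, and begin the screen once product is detectable and the Z-factor exceeds 0.5.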